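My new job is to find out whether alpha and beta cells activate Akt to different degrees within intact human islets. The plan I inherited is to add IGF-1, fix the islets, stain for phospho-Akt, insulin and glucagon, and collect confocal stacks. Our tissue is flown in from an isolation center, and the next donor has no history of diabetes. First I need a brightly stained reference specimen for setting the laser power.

If the reference came out dim, I would probably blame antibody penetration, yet Akt might never have switched on. Isolation and transport may leave even healthy donors' islets with overactive mTOR/S6K1, which disconnects the receptor from Akt at the IRS proteins. Turning up the laser would just brighten the background.

So I'll make the reference by easing that feedback with MSDC-0160. Rested overnight and kept in serum, the islets will receive it together with IGF-1 (100 ng/mL) for 90 minutes before fixation. Companion dishes get vehicle or either agent singly.

Support for this treatment is limited, and not every group sees the same behavior. Before trusting images, I'll blot matched islets at 10, 20 and 50 µM, looking for the smallest dose that raises Thr308 and Ser473 over total Akt while S6 phosphorylation declines. LY294002 pretreatment should erase the gain in both blot and stain. Should IGF-1 work consistently by itself, I can omit the drug.

Any cell-type difference seen only with the sensitizer must be reported as a difference in the restored response.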